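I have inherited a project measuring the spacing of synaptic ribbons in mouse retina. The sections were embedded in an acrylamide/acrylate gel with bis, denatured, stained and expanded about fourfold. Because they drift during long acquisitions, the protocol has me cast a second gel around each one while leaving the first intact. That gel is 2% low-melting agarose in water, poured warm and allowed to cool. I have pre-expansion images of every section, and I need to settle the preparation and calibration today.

Does the first gel need anything before I add the second? It will contain dangling vinyl groups from bis molecules that reacted only once. Those matter when fresh monomer undergoes radical polymerization inside an uncleaved gel, because the growing chains can pick them up and join the two networks. If I were casting more acrylamide for another round of expansion, I would first use them up with APS and TEMED in water containing no monomer.

My second gel is agarose, though. It sets by physical association as it cools, with no radicals or growing chains to react with those groups. I can mount the samples as written.

I will let each gel reach its full size in water, remove the excess liquid, and add the agarose once it is just warm enough to pour. Then I will image the mounted section and match landmarks to its pre-expansion image, so that any size change during mounting is included. After checking the registration for distortion, I will divide the ribbon spacings by that section's measured expansion factor.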